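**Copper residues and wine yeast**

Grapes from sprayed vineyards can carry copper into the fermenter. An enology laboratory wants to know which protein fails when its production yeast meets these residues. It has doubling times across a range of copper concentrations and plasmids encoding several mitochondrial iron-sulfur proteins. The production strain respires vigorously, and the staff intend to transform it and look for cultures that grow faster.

Run the plasmids in BY4741 alongside the production strain. A vigorous yeast may have enough reserve that more of a vulnerable protein adds nothing to growth. BY4741 has a defect in Hap1, which regulates respiratory genes, and this modest handicap can expose the benefit. Extra ferredoxin protects it from copper, whereas a functional HAP1 gene masks the protection.

For each host, find a dose that clearly slows empty-vector cells without arresting them. Grow all transformants in minimal glucose medium with and without copper on three separate occasions. Calculate ln(2)/doubling time and compare each with its own host's control.

Leave antioxidant genes intact. Removing methionine sulfoxide reductases can eliminate protection, and removing SOD2 can turn it into harm.

To establish relevance to the winery, replace the production strain's copies of a promising gene with a partially active allele and look for sensitivity at a dose the parent barely notices. Confirm damage by measuring iron loss from the protein. The host effect is known only for ferredoxin and copper in laboratory strains, so the paired comparison also checks whether it extends to wine yeast.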